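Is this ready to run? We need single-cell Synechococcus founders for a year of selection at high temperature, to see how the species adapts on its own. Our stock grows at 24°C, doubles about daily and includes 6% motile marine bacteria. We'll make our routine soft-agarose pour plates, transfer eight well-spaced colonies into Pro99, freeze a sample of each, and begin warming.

Consider what else could enter those flasks with the founders. Your only purification step leaves different organisms together for weeks with no barrier between them. In that arrangement, anything able to travel may join a colony and be propagated with it ever after.

Here the travellers would be the marine bacteria, which probably reach colonies by swimming through the gel. Because heterotrophs can relieve stress on cyanobacteria, improved heat tolerance might reflect changes in a partner, and you would credit it to Synechococcus alone.

Change the founding step before you start. Single cells often need bacterial support, so provide it from beneath a filter that bacteria cannot cross. Prepare 0.3% low-melting-point agarose in seawater, adding Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate at 45°C, then 100,000 live helpers per mL at 35°C. Top the set plates with 0.2 µm filters and spot at once, using 10 µL of suspensions at 500, 250 and 125 cells/mL. Complete drying, which takes 30–60 minutes in a laminar flow hood, denies contaminants the liquid they swim in.

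Incubate sealed and upright at 24°C for four to six weeks. Since ancestry matters to you, confirm that colony counts approach the number of cells spotted. Then pick generously from the sparsest spots, and choose eight founders that pass broth and SYBR screening after expansion.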